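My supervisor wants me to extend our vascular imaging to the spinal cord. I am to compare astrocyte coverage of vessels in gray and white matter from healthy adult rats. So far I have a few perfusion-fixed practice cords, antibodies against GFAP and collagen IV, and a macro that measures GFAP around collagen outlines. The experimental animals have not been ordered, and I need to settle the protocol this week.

The macro assumes that collagen IV reveals vessels regardless of their wrapping. In perfusion-fixed rat brain that often fails: the heaviest GFAP sleeves surround little or no collagen signal, pepsin notwithstanding, so coverage reads low. The evidence is sparse and does not include cord, but uneven dropout here could distort my regional comparison.

I therefore need an outline that relies on neither antibody. Going by limited experience in mouse brain, tomato lectin may be incomplete and fluorescent gelatin may cost me GFAP-positive area. I will start with a cold-perfused fluorescent dextran–acrylamide cast, accepting it only if it stays continuous inside the sleeves and GFAP resembles that in my practice cords.

I will point the macro at the cast, fix a contact distance from its offset to clearly apposed processes, and compute the percentage of surface within that distance of GFAP for each rat and region. Then I will rerun it on collagen-positive segments only. If collagen proves continuous along the cast in both regions, I can keep the original mask.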